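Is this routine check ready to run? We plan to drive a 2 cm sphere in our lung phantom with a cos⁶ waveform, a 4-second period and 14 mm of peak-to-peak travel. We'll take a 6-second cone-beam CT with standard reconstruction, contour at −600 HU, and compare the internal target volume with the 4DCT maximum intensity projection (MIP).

Best answer: You are outlining a whole path from a short scan of something that lingers at one end. Briefly visited positions appear in few projections, and can fade out of the contour. With your sphere and waveform, that happens abruptly: from 15 mm amplitude, only about 1.2 times the static volume remains, or 40% of the MIP and less.

That requires a long excursion, though. Amplitude is measured from the center, so yours is 7 mm, and up to 10 mm the fast scan matches the MIP. Run it as written, tidy artifacts in a fixed lung window as usual, and expect both volumes to be around 8 cc.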